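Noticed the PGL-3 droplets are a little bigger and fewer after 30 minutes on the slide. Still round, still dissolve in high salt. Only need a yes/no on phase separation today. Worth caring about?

No, that's normal coarsening. Droplets fuse, and small ones lose material to larger ones, so you end up with fewer, bigger drops. Round droplets that grow this way and dissolve in high salt are a yes for phase separation.

Save an image with the protein concentration, salt, temperature and time since mixing, and carry on. If you're comparing conditions, image them all at about the same age and keep the chamber sealed, since evaporation can push a borderline sample into forming droplets.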